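Protease normally trims disease-associated prion protein, moving its bands down a blot. Dried on steel, the protein can survive without moving, possibly because attachment hides the cleavage sites. Requiring the shift would pass contaminated steel as clean. A hallmark of ordinary positives, once made obligatory, hides the positives that behave differently.

**Worked case**

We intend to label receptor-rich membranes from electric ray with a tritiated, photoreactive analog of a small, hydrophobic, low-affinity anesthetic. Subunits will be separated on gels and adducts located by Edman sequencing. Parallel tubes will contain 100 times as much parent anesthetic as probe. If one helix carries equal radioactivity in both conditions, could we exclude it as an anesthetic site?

Displacement is the obligatory hallmark here, and the unchanged helix resembles the unmoved band. Excluding it risks leaving a working pocket off the map. In purified channel protein, real sites can stay labeled at this excess, perhaps because the probe holds more tightly or both ligands fit. That evidence is thin, and native membranes need their own check.

Steel can be judged against uninfected carriers, but we have no equally decisive blank. Call the helix unresolved and rank it below protected sites. Measure its labeling across the probe's active range, looking for early saturation, and retest competition at the lowest readable concentration. Then seek a structural pocket within one or two helical turns, and test whether mutating its lining in expressed receptors changes the anesthetic response.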